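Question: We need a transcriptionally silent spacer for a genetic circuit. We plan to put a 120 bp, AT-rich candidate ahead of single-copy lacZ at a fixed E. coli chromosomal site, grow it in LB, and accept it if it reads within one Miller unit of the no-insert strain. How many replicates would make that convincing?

Best answer: Copy-number variation is the usual objection to such small differences, but your single-copy integration removes it. I would look instead at your zero, which comes from a different construct with its own output. When a control contributes something the sample lacks, subtracting it takes away real effect too. Fly researchers meet this when an inactive version of a neuron-silencing protein itself weakens behaviour, possibly through toxicity, so that the total deficit is understated.

Your no-insert strain could likewise contribute too much. For reasons not established, it can read a few units above the background of a reporter carrying an insert. If your spacer lowers background and contains a weak promoter, the changes could cancel, and you would certify an active spacer as silent.

No number of replicates removes that bias, so a match remains unresolved. First locate candidate −10 elements on both strands. Disable every sigma-70 candidate facing lacZ with an adenine-to-thymine change at −11, preserving length and junctions, and assay this baseline alongside your two strains. Then choose enough independent cultures to resolve one unit between intact and mutant. The standard error of that difference is the square root of the sum of their squared standard errors.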